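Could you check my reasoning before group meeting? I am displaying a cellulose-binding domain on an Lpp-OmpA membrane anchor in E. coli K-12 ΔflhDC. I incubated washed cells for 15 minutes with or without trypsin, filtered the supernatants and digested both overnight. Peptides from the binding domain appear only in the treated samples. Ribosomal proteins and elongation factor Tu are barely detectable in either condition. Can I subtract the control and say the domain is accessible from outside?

Yes, go ahead with the usual comparison. Trypsin-only detection can mislead when cells export soluble proteins, such as FlgM from working flagella, because the protease can change their release or recovery. Your flhDC deletion means that the flagellar export machinery is never built, and your target is a membrane-anchored fusion. That explanation does not apply here. Subtract the control identifications, map the remaining peptides onto the fusion, and report the binding domain as protease-accessible on intact cells. The low cytoplasmic markers in both conditions support that reading.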